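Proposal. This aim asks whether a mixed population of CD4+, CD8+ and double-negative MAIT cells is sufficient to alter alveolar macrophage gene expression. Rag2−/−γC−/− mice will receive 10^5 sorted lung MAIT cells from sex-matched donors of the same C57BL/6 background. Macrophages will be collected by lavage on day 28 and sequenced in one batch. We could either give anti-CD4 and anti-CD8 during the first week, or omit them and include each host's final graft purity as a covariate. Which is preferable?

Review. Alloreactivity would ordinarily be my first concern with T cells in an immunodeficient host, but matching sex and background deals with it.

What makes the covariate attractive is that the alternative aims a depleting treatment at molecules found on the population under study. That sounds more destructive than it need be. Where dosing is brief and expansion follows, possession of the target does not establish that a cell type will be lastingly reduced.

Withholding antibody to save the CD4+ and CD8+ MAIT cells would let conventional T cells grow, potentially to about a tenth of the graft by two weeks. Their cytokines can change macrophage transcription. If every recipient carries a similar burden, no regression can separate their contribution, and the claim of MAIT sufficiency would be unsupported.

I recommend the antibodies. An early, limited course removes detectable conventional T cells and still yields the mixed graft this aim requires, with lung MAIT frequency and subset proportions largely unchanged. The evidence on subsets is descriptive and the cause unexplained, so avoid calling the cells resistant.

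Specify 0.1 mg of each antibody intraperitoneally on day 2 and on day 5 or 6, with no maintenance doses. Verify clearance, MAIT numbers and subsets against untreated recipients in a pilot. For sequencing, use hosts given the same antibodies without cells as the reference, because macrophages may respond to injected immunoglobulin itself.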